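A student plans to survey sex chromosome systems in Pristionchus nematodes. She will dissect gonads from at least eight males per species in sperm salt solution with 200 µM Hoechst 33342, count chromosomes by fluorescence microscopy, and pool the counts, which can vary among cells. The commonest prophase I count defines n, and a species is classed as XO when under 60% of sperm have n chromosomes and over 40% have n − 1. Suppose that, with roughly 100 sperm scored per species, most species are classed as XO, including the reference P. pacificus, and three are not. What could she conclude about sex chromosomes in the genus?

If I imagine this survey being wrong while P. pacificus looks right, I first suspect the cutoff. An XO male should make equal numbers of sperm with n and n − 1 chromosomes. With 100 scored, the standard error is about five percentage points, so a true XO species fails by sampling roughly 3% of the time, somewhat more with miscounts. That could account for one borderline exception in a large survey, but is unlikely to explain all three. A species with a paired X and Y should have nearly all its sperm at n, far from the boundary.

Could I get false XO calls instead? Touching chromosomes can be counted as one, but over 40% of sperm would have to lose exactly one from the count. That seems unlikely across most species, particularly if the same preparations give a clear prophase mode.

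I also wonder about n itself, since the reference cannot validate it for other species. Routinely missing the unpaired X would make an XO species fail, but its sperm would then split between n and n + 1, which her counts would expose.

I would conclude that XO is the predominant system among the sampled Pristionchus species, and plausibly ancestral if it spans the phylogeny. The three exceptions are candidates for a different system, convincingly so if their sperm cluster at n, while any near the cutoff need more scoring. XY arising through an X–autosome fusion is a reasonable explanation, but identifying it requires meiotic pairing or male and female sequence data.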